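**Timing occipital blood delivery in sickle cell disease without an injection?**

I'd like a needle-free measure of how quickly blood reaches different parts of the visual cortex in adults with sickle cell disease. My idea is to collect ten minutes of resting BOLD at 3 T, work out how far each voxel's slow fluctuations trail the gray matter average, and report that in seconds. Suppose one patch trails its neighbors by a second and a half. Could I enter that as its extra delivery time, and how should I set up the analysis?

**Best answer**

That number alone doesn't establish delivery time. BOLD follows neural activity through a vascular response that takes seconds and varies by region. In healthy adults, stimulating the entire visual cortex simultaneously produces a lag pattern resembling the resting one, so a patch can be late without anything traveling to it. Whether response timing outweighs blood transport at rest is unsettled, since both may follow the same anatomy. Switching to a neural interpretation after global signal regression is also unsafe, because lags within networks modestly track the global ones.

This is established in healthy young adults. In your patients, assume response timing could contribute by an unknown amount. Results also differ between labs, so the most valuable addition is a five-minute visual run for every patient.

1. Smooth both runs at 8 mm. Detrend the resting run, filter it to 0.01–0.1 Hz and upsample to 0.18 s.
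2. Cross-correlate each voxel with the gray matter mean over ±5.8 s. Take the shift at the peak as its lag, starting with a cutoff of r > 0.3.
3. For the visual run, show a wide-field checkerboard reversing at 6 Hz, in ten cycles of 6 s on and 24 s off.
4. Define the activated region at familywise p < 0.001, with clusters over 10 voxels. Map each voxel's task lag against that region's mean signal.
5. Inside the region, subtract each map's mean and correlate the two maps. Compare their lag sizes in seconds too.

Similar maps correlate at roughly 0.6, with poorer agreement at the edges. A match in both pattern and size makes response timing a plausible main explanation. A different pattern, or much larger resting lags, gives you reason to consider transport or neural timing.

Add the checkerboard run and name your outcome "BOLD lag." Pursue delayed delivery as an explanation only for patches whose resting delay clearly departs from their task delay.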